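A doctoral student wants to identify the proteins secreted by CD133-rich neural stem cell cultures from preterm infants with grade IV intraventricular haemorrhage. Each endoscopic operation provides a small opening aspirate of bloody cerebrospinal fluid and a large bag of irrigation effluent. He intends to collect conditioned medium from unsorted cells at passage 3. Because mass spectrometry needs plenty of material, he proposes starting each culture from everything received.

**1. What should he culture?**

He should pellet and expand only the aspirate taken before irrigation, keeping effluent out of those flasks.

**2. Why could using everything distort his protein list?**

Every cell contributes to conditioned medium. Effluent cultures tend to remain mostly CD133-negative at passage 3, whereas aspirate cultures are around two-thirds positive. Mixing would probably increase the contribution from cells he did not intend to study.

**3. What should he verify before mass spectrometry?**

Because evidence is scant and donors differ, he should measure CD133 in each culture alongside a separate, passage-matched effluent culture from that infant.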